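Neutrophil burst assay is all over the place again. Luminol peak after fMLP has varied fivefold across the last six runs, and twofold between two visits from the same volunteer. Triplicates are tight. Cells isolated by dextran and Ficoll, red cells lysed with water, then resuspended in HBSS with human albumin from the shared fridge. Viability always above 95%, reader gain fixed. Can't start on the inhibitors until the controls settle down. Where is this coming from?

My first suspect is the shared albumin. It quenches luminol signals, and bottles differ in oxidation, fatty acids, stabilisers and endotoxin. Tight triplicates point to something affecting the whole preparation, so I'd check these in order.

1. The albumin may have changed or become contaminated. Reserve one low-endotoxin lot, freeze single-use aliquots and fix the concentration, say at 0.1%.
2. Isolation may be priming the cells. Use endotoxin-free dextran, limit water lysis to 30 seconds, hold cells without calcium and magnesium, and standardise the time from bleed to reading. Watch for pink pellets, since haemoglobin quenches the signal.
3. The stimulus or timing may be drifting. Use single-use fMLP aliquots at 1 µM final, fresh luminol and an injector at 37°C, because the early peak is easily missed.
4. Donors vary, and twofold between visits can be biological. Bleed at the same hour and avoid recent infections.

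Next run, split one preparation between the shared albumin, a fresh lot and no albumin, testing each with buffer, fMLP and 100 nM PMA. If the bottles differ with both stimuli, suspect quenching. If mainly fMLP differs, suspect priming by the albumin. If they agree, move on to isolation.

Should the spread persist, try magnetic negative selection. You can still start the inhibitors by expressing each result against its own same-day vehicle control.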